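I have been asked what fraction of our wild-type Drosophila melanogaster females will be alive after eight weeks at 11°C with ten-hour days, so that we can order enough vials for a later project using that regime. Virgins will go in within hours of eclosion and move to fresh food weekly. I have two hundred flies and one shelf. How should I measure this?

The obvious worry is food drying out, but the weekly transfers take care of that.

Eight weeks is also long enough for a response to wear off, much as a repeated stress interview can stop provoking rumination while still raising the pulse. These ovaries do something comparable: roughly half of females have yolk by two weeks, few near three, and about half again by six to nine, though still cold. Anyone needing deep arrest must find that window for their strain.

To mislead me, however, this would have to make my measurement a poor stand-in for my question. I am counting survivors under the very regime we will use. If renewed yolk production affects survival, that belongs in my answer.

I will set up twenty vials of ten, record deaths and escapes at each transfer, and report survival at week eight with an interval based on variation between vials.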